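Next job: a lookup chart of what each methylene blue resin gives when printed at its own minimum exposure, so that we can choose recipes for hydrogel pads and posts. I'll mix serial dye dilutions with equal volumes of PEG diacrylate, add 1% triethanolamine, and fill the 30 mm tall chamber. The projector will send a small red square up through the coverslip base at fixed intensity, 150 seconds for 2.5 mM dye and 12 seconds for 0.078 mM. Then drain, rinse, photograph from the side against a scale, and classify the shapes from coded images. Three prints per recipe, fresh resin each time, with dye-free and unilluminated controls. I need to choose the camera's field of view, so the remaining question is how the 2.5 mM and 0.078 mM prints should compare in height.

Let's draw the light entering from below and ask how far it gets. Methylene blue both starts polymerisation and shades the resin above it. With a rough absorption coefficient of 50,000 per molar per centimetre, we lose 90% of the light within about 0.08 mm at 2.5 mM and about 2.5 mm at 0.078 mM. If those concentrations are before mixing, both distances double. Dye aggregation will shift the numbers, but we start with roughly a thirtyfold advantage in penetration for the dilute resin.

Could the concentrated resin's 12.5-fold longer exposure cancel that? With fixed absorption, cure depth grows only with the logarithm of dose, so the extra time buys about one more tenfold attenuation length, roughly 0.1 mm. That is far too little. Changing time along with concentration also suits our chart, since each entry describes a recipe at its own working exposure.

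We should also allow for bleaching, because triethanolamine reduces the excited dye to a colourless form, letting a clear front climb through the resin. In that limit, height scales roughly as exposure time divided by dye concentration. We get 150 divided by 2.5, or 60, against 12 divided by 0.078, or about 154. At similar bleaching efficiency, the dilute resin still leads by about 2.6-fold. To reverse that, the concentrated dye would have to bleach substantially more efficiently per photon, whereas aggregation and self-quenching tend to make it less efficient.

So we expect the 0.078 mM print to be clearly taller, by a few times or more, giving a post where the 2.5 mM resin gives a low pad. Absolute heights depend on intensity, but the post could plausibly run from several millimetres to centimetre scale. We should frame about 35 mm to cover the whole chamber height, photograph the dilute print first, and take closer, calibrated views of the pads.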